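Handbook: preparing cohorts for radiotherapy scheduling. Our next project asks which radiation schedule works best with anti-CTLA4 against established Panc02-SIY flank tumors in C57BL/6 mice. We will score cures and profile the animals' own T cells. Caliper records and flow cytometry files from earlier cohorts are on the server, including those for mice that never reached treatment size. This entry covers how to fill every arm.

1. Give 200 µg of depleting anti-CD8 intraperitoneally, once, at inoculation. Early CD8 responses can reject even large inocula, whereas depletion can give every mouse a tumor.
2. Wait about three weeks and confirm recovery in blood. Expect abundant intratumoral CD8 cells bearing exhaustion markers.
3. Give undepleted controls identical therapy, and stain both groups' tumor-specific CD8 cells for the residency marker CD103. Briefly blocking the implantation response can prevent cures by radiation plus anti-CTLA4, making good schedules look ineffective. Starting that combination three weeks after depletion remains untested.
4. Pilot against an isotype control, because support comes from one model.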